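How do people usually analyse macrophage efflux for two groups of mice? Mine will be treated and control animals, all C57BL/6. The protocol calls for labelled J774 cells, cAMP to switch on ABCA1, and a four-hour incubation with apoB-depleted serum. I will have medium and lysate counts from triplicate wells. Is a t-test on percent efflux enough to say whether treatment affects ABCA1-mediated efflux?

The detail that stands out is C57BL/6 serum as the acceptor. In a four-hour J774 assay it gains two percentage points or less from cAMP, amounting to no more than about a fifth of the total. Your test would mainly compare efflux that happens anyway, and it could miss a real difference in the inducible part.

Change the plate layout so that every serum meets both untreated cells and cells given 0.3 mM cpt-cAMP for 16-18 hours, with three wells apiece. Each condition also needs serum-free blanks and lipid-free apoA-I. When apoA-I efflux increases severalfold, a tiny serum response is no sign of failed induction. When it barely increases, sort out the cells or induction before continuing.

Convert counts to 100 × medium / (medium + lysate), subtract the appropriate blank, and calculate treated minus untreated for each animal. Keep values below zero. You are looking for fractions of a point, so let pilot variability determine how many wells and mice you use.

Apply your t-test to those per-mouse differences, and report them as the ABCA1 proxy together with both totals.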